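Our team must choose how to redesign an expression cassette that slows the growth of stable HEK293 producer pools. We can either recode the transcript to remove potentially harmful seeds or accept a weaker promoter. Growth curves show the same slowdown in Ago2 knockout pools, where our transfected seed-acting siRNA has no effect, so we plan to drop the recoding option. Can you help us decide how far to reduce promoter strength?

Keep recoding under consideration, or you may sacrifice yield unnecessarily. Vector-made shRNAs can retain their seed activity after Ago2 loss has eliminated a transfected siRNA's, and your transcript might behave likewise. This has not held in every lab, so verify it in your host.

Generate parental and knockout pools expressing at least two validated seed-acting shRNAs, plus scrambled pools. Follow your production vector, selection and passage schedule. After checking expression, compare growth with the corresponding negative control in each genotype.

If the knockout relieves the shRNA slowdown but not the cassette's, the evidence points away from RNAi. Go ahead and test a promoter series, keeping the strongest that permits acceptable growth.

If the shRNAs still slow growth, your knockout cannot choose between the designs. Recover all four Argonautes with the T6B peptide from cassette and empty-vector pools, and sequence the bound RNAs. Test abundant cassette-derived species of 18–25 nucleotides as siRNAs. For any that slow growth, try recoding positions 2–7 and measure growth again.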